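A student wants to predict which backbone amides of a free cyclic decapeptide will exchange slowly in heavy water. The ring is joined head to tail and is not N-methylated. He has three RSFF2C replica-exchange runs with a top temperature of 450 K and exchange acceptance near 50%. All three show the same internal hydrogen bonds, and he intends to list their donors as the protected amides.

**Question 1. Do the matching runs justify his list?**

They do not yet. Rearranging the hydrogen bonds may require adjacent ψ angles to rotate simultaneously. RSFF2C derives from Amber14SB, and with either, that barrier can hold every repeat in one wrong basin. Good acceptance shows only that replicas trade temperatures.

**Question 2. How can he find out whether this happened?**

He should trace the backbone angles for transitions in both directions, then raise the ceiling with the force field and solvent fixed. Loss of the favored cluster at 300 K points to trapping. He should also test a different sampler and different ψ parameters separately.

**Question 3. Which structure should supply the prediction?**

He should run Amber96 and Amber14SB in generalized Born solvent, each by replica exchange and simulated tempering, and cluster equal numbers of their 300 K frames together. The largest cluster is the best candidate, since the true fold tends to turn up across protocols while artifacts vary. Its hydrogen bonds suggest protected amides, but pooled occupancies are not equilibrium probabilities and cannot give protection factors.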